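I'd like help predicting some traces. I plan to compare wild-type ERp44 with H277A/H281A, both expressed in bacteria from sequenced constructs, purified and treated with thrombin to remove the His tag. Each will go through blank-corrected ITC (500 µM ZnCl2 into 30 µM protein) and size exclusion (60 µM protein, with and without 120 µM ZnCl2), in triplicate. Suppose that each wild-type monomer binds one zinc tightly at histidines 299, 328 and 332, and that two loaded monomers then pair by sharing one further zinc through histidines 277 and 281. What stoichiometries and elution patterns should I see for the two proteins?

Let's start by counting sites. Each wild-type monomer takes one zinc and shares another, giving three per dimer, or 1.5 per monomer. The mutant keeps histidines 299, 328 and 332 but loses the bridge, leaving one per monomer.

ITC responds to all the heat released or absorbed, so we see binding, proton exchange with the buffer and pairing together. These affect the curve's shape, but saturation still counts zinc. Could something else bind it? A His tag could, but we have removed it, and carried-over peptide would have to be a sizeable fraction of the protein to mimic half a site. With typical cell and syringe volumes, we reach roughly three zincs per monomer, comfortably past both endpoints.

Size exclusion responds to hydrodynamic size. A zinc-induced shape change could move a monomer slightly, but much less than pairing would, and the mutant shows us that baseline. We need 90 µM zinc to fill 60 µM wild type and supply 120 µM, so there is enough. The column dilutes the protein and separates it from free zinc, so a labile bridge could give some tailing towards the monomer position. Erasing the shift would take dissociation early in the run, and we would check for that with a little zinc in the running buffer only if ITC and elution disagreed. If there were no bridge at all, both proteins would saturate near one zinc and elute alike.

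So we expect wild type to give an overall stoichiometry near 1.5, possibly with two phases, and the mutant to give a single transition near 1.0. Without zinc, both should elute as monomers of roughly 45 kDa. With zinc, wild type should move earlier, towards a dimer of roughly 90 kDa, perhaps with a monomer shoulder, while H277A/H281A stays at or near the monomer position despite binding zinc.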